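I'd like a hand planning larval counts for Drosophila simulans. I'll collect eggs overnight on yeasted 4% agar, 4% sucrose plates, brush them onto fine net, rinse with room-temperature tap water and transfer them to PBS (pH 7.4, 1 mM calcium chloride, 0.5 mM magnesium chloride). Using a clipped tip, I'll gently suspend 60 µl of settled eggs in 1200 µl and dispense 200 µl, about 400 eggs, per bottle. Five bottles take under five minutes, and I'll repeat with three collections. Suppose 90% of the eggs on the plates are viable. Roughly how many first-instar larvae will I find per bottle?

Your count depends on how many eggs reach each bottle and whether handling changes their chance of hatching. Each aliquot carries about a sixth of the suspension, or roughly 10 µl of settled eggs, which is a plausible volume for about 400.

I considered whether rinsing and immersion could kill viable embryos. That would take osmotic injury or sustained oxygen deprivation, but these eggs retain their chorion and the waxy waterproof layer around the vitelline membrane. Room-temperature tap water and a few minutes in PBS should cost very little, and the clipped tip limits shear. Eggs do settle quickly, so resuspend before each draw to keep the bottles even.

The other question is whether the larvae you see represent the eggs you dispensed. Larvae that hatched on the plate could be carried over, but embryogenesis takes roughly 22 hours at 25 °C, so an ordinary overnight collection should contain only a few early hatchers from retained eggs. Those are far too few to imitate a good hatch. Burrowing is more likely to hide some larvae, so a glance at the food surface will undercount them.

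Expect roughly 360 first-instar larvae per bottle, from 400 × 0.9, with variation of perhaps a few dozen from dispensing. At 25 °C, count about a day after collection ends, recovering larvae from the food and allowing that the oldest may be starting to moult.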